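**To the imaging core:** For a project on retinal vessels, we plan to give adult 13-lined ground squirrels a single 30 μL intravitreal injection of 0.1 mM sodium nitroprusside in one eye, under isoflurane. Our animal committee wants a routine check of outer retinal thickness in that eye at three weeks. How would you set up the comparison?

**Reply:** The economical reference is the animal's other eye, which means relying on damage staying where the drug was put. When a treatment harms the reference too, the two measurements converge and give false reassurance.

Nitroprusside can do this in your species. At 1.2–1.5 mM it can injure the opposite eye, for reasons still unknown, and we would then ask for baselines and vehicle-only animals. But that problem goes with damaging doses. Concentrations of 0.25 mM or less leave both retinas structurally intact on scans, and yours is well inside that range.

Use the ordinary paired design for your thickness check. Randomize which eye gets the drug and inject 30 μL of vehicle into the other. On day 21, we will take volume scans of both, measure matching locations under coded labels, and send you one difference per squirrel.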